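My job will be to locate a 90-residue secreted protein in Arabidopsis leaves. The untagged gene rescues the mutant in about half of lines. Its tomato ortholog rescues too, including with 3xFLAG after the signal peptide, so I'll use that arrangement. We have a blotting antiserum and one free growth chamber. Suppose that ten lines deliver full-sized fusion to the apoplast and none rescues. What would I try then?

I'd have validated an attachment on one protein and used it on another. Whether extra bulk and charge get in the way depends on which contacts each protein relies upon. DNA-binding work has a version of this: a tag can be harmless until a domain is deleted, probably because it covers a surface that only then becomes important. Testing the intact protein misses it.

The tomato fusion is my reassuring control on the wrong molecule. Ten failures at even odds would happen by chance about once in a thousand tries, so blaming luck would just fill the chamber with useless plants. Nor would reaching the apoplast clear the construct.

Small secreted fungal orthologs can share a function while the same tag spares one and kills the other. No one has established why, and I can only suspect it in plants. I'd test it by shortening the tag and, separately, moving it, with five lines each, measuring rescue beside wild type, mutant and untagged complement. Both might fail, so I'll save seed of the tagged tomato line now. That would be my imaging surrogate, labelled as such. I'd check it by blotting apoplastic wash and remaining tissue for untagged native protein, with an apoplastic marker and a cytosolic one to reveal rupture.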